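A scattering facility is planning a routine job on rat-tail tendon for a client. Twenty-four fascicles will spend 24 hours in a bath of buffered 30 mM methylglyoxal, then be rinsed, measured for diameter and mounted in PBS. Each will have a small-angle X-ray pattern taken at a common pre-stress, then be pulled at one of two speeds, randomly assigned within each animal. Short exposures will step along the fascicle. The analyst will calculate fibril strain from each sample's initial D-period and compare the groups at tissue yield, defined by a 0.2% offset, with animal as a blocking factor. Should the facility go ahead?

The comparison is between two pulling speeds in tendon that has all received the same treatment. An untreated group would be needed to say what methylglyoxal does, but that is not the question here. Randomizing within each animal and blocking on animal keeps differences between rats out of the speed effect.

Some methylglyoxal will form crosslinks, some will form simple adducts, and the free remainder will largely leave in the rinse. Fascicles are thin enough that penetration over 24 hours should be adequate. Bound intermediates may go on reacting while samples wait, and PBS may swell the tissue, but neither should favour a randomly assigned speed. Any shift in resting D-period is absorbed by using each sample's own starting value, and the common pre-stress gives a consistent reference for crimp.

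During the pull, extension can go into stretching fibrils, sliding between them or slipping at the grips. Fibril strain should therefore fall below tissue strain, and the share taken by sliding is part of what the experiment measures. Grip slip is an ordinary hazard that usually shows in the force trace, and nothing here makes it especially likely. Beam damage is limited by short exposures on fresh tissue, while PBS prevents the drying that would shorten the D-period.

The most plausible remaining risk is that crosslinking makes the fascicles break before they yield. However, a 0.2% offset requires only a slight departure from linearity, which treated fascicles will probably still show. Yield may occur at different tissue strains at the two speeds, but that is a legitimate part of comparing them at a mechanically defined point.

The facility should go ahead as planned. The design supports a conclusion about how loading speed affects fibril strain at yield in methylglyoxal-treated tendon.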